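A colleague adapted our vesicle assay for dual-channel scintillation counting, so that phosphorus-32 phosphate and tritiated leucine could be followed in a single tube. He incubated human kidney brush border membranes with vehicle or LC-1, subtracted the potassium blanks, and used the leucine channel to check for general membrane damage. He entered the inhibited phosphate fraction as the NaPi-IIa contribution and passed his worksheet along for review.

Equating LC-1 sensitivity with NaPi-IIa is customary, but the compound hits all three SLC34 members, so expect his figure to be about 20–40 percentage points high. Leucine cannot reveal inhibition of related phosphate carriers.

He should repeat the run with a selective NaPi-IIa inhibitor, such as BAY-767, as a third treatment. After blank subtraction, vehicle minus BAY-767 gives NaPi-IIa, BAY-767 minus LC-1 gives NaPi-IIb/c, and whatever survives LC-1 is non-SLC34. Dividing each by vehicle uptake gives its share. His present worksheet supports only a combined SLC34 figure.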